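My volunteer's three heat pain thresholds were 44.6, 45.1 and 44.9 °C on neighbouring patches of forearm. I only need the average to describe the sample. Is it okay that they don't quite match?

Yes, that's fine. A spread of 0.5 °C is good agreement for heat pain thresholds, and around 45 °C is typical for the forearm. Neighbouring patches differ a little in sensitivity, and the timing of the button press varies too, so differences of a degree or so are common.

Use the mean, 44.9 °C, as this volunteer's threshold. Do the same for everyone, then report the mean and standard deviation of those individual averages, along with the site, thermode size, baseline temperature and ramp rate.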